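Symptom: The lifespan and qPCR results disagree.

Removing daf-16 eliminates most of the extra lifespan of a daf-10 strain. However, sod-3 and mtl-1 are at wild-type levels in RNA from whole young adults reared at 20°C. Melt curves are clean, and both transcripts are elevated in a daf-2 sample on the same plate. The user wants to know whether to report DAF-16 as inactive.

Both reporters are induced targets, whereas daf-10 shows its DAF-16-like signature chiefly through falling repressed targets. Flat readings therefore do not establish inactivity. Reassay the cDNA for dod-24, dod-17 and C32H11.4, averaging their −ΔΔCt values apart from the induced genes. A shared decline suggests activation. Because DAF-12 and bacteria also regulate them, match the food and test daf-10 in daf-16 and daf-12 null backgrounds, each against its single null. Assign a decline to DAF-16 only if losing daf-16 weakens it, with a significant interaction in a two-way ANOVA on ΔCt.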